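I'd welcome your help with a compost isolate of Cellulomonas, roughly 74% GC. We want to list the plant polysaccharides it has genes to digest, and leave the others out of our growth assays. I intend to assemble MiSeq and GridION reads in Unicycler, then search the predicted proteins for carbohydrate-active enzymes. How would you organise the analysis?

I would establish that the assembly is complete before dropping any substrate. Beyond about 70% GC, an assembler that starts with short reads can leave out blocks of genes even when given ample long reads. The firm evidence for cluster loss concerns biosynthetic genes in Pseudonocardia with older nanopore reads, and laboratories' results disagree, so your Cellulomonas needs its own comparison.

Most importantly, build a second genome from the GridION data alone. Target 70× depth, retain reads of at least 500 bases and mean quality 9, and use Canu. Apply Pilon with the MiSeq reads unless you have R10.4 data at 40× or better.

Annotate both versions and match loci by nucleotide alignment, setting aside contaminants and duplicated ends. Your protein search alone could overlook genes containing base errors. Treat frameshifts carefully wherever short reads fail to map uniquely, because Pilon cannot repair those regions.

If Unicycler has omitted continuously covered sequence, take the Canu genome plus any read-backed extras from the hybrid. If not, stay with Unicycler. Drop a substrate only when both assemblies lack its genes and raw long reads mapped to a close relative carrying them also support absence.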